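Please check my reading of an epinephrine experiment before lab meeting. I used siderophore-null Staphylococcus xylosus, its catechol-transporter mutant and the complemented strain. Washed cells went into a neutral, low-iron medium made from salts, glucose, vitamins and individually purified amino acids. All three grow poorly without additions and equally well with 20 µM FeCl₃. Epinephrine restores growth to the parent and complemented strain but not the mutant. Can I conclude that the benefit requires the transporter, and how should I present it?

Yes, that conclusion follows. Untreated controls become doubtful when the medium includes casamino acids, which can contribute catechol-like iron carriers and let the parent grow with no ligand added. Your amino acids are individually purified, so that source is absent, and the parent's poor baseline growth agrees. Go ahead with the standard analysis in your present medium.

Subtract the matching cell-free blank from each reading, using blanks containing epinephrine for the treated wells. For every strain and independent culture, take the corrected OD with epinephrine minus the corrected OD without it. Plot those individual gains with their mean and confidence interval. Compare the parent's gain with the mutant's, and the mutant's with the complemented strain's.

Show the FeCl₃ wells alongside, because they establish that the mutant can grow when iron is plentiful. Complementation ties the lost response to the transporter. You can report that epinephrine promotes growth under iron limitation in a transporter-dependent manner, consistent with uptake of iron bound to the catechol.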